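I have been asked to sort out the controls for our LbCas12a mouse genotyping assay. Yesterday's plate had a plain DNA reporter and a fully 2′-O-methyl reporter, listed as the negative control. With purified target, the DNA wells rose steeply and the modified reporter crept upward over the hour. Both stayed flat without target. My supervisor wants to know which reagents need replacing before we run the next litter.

Reporting contamination would probably mean discarding good reagents. The creep requires target, which points to Cas12a itself. Once activated, it cuts strands made entirely with 2′-O-methyl or phosphorothioate chemistry.

What I need to replace is the control. I will order locked nucleic acid (LNA) at every position, because partial substitution merely delays or redirects cutting.

To test it, I will combine 50 nM enzyme, 50 nM guide and 200 nM reporter, with and without 20 nM target, for two hours at 37 °C. The DNA and old reporters get their own wells. The fraction cut is (F − F0)/(Fmax − F0), with F and F0 the readings with and without target, and Fmax an equimolar, identically labeled DNA reporter digested completely. I want LNA at zero within noise while DNA climbs. Then I will heat-stop timed aliquots and check on a denaturing gel that only full-length reporter appears.

The evidence is thin and labs disagree, so the new control must pass both tests before I rely on it.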